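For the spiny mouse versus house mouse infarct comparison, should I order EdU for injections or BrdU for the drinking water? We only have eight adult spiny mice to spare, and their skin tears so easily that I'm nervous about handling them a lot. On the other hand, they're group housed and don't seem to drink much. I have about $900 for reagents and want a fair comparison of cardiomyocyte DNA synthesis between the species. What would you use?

I'd use EdU injections. With group housing and different drinking habits, BrdU water could turn a dose difference into an apparent species difference. EdU also avoids DNA denaturation, making myocyte costaining easier.

Give both species 50 mg/kg intraperitoneally every other day from days 3 to 17, at 2.5 to 5 mg/mL in saline, warmed to dissolve. House mouse myocyte DNA synthesis can peak around days 12 to 15 after permanent ligation, so stopping sooner could undercount it. Keep the early doses, since timing may differ by strain and species. Eight 40 g spiny mice and eight 25 g house mice need about 210 mg, so order 250 mg from a bulk supplier. That and a detection kit should fit your budget, but get quotes first.

Move spiny mice in a tunnel or cup, never by the scruff or tail, and inject under brief isoflurane, treating the house mice identically. If eight injections are too many, minipumps lasting through day 17 provide continuous labeling and can go in during infarct surgery, though the overlying skin may tear. I'd only use BrdU water if you could measure individual intake.

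I'd allocate five spiny mice to infarction and three to sham, accepting that only large differences will be detectable. Expect very few positives in house mice, and score at least 10,000 myocyte nuclei per heart. Test your nuclear marker, such as PCM1, on spare spiny mouse tissue first, and collect a day after the last dose, saving intestine to confirm delivery.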